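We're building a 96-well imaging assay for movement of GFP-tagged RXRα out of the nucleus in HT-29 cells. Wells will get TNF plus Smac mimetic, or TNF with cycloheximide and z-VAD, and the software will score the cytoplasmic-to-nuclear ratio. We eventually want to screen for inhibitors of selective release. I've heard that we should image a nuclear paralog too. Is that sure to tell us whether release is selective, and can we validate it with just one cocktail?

It gives a clear answer if the paralog stays nuclear while your target leaves. If both leave, it cannot distinguish leakage from regulated export of the pair. And you need it under both cocktails.

TNF plus Smac mimetic releases RARγ while RARα stays mostly nuclear in HeLa cells, whereas TNF, cycloheximide and z-VAD release both in mouse fibroblasts. That contrast is known for only this pair and might reflect cells, tags or timing as well as stimulus. It is reason to check yours, since the RXRα ratio could look identical in either case.

1. Choose a paralog such as RXRβ, and use the same parental cells, tag and imaging schedule. Confirm that it is nuclear at rest, and record your target's baseline too.

2. Give both proteins vehicle wells and wells for each cocktail. Workable concentrations are 30 ng/ml TNF, 10 nM Smac mimetic, 10 µg/ml cycloheximide and 20 µM z-VAD. Start at two hours for Smac mimetic. Sample the other cocktail several times before cells rupture, including that same time point.

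3. Score each cocktail separately. If only RXRα moves, release is selective relative to RXRβ. If both move, add an inert nuclear reporter, whose escape suggests leakage or transport failure and whose retention suggests shared regulation. If neither moves, confirm that the treatment worked and image later. Wells with no usable comparison give you localization with selectivity untested.

4. Where release is selective, narrow down the pathway with single ingredients, inhibitors and mutants. Score death separately, since release need not depend on it.

5. Test function even where both proteins move, by depleting RXRα under each treatment and attempting rescue with a cytoplasmic mutant.

Build the screen on a treatment under which RXRα leaves and its paralog stays nuclear.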